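Stool from someone with short bowel syndrome can show five genes of a bile acid pathway and almost none of its products. Bacteria lacking the pathway probably carry similar genes, so a more distinctive gene is needed to make the call.

In fly embryos, the marker Eagle supposedly picks out four neural stem cells per half-segment, but in the thorax it marks a fifth, easily mistaken for its neighbour. Each identifier loses its exclusiveness in different company.

**Exercise**

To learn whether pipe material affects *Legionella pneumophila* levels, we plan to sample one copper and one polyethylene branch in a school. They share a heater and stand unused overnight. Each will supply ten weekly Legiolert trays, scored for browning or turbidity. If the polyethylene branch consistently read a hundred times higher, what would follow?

**Solution**

The comparison assumes that one signal means the same thing in two communities, yet either may contain other members that produce it. Positive wells match the gene hits and the Eagle stain, and another bacterium colonizing one branch matches the fifth cell. We might accuse polyethylene of harbouring *Legionella* when it harbours something else.

Even with a shared heater, one outlet's Legiolert positives can be mostly false while another's are real. Before discarding each of the twenty trays, check randomly chosen large and small positive wells by species-specific PCR. Following any failure, test that tray's other positives and recalculate. Compare the branches using confirmed counts alone.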